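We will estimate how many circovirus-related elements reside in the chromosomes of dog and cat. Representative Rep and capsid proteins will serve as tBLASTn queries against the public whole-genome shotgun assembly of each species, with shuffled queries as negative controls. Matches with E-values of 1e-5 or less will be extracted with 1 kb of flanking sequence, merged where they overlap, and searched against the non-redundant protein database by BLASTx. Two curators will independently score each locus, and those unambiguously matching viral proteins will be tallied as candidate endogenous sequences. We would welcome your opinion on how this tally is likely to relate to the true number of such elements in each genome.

The main constraint is how much resemblance to a modern virus an old insertion retains. Circovirus genomes are only about 2 kb long, and insertions are often partial. Over tens of millions of years they accumulate substitutions, frameshifts and interruptions while their viral relatives diverge too. Rep is conserved enough that many fragments should remain detectable, but capsid-only, short and noncoding remnants will often be missed. Requiring an unambiguous BLASTx match removes more, particularly if curators reject loci whose best hit is a predicted host protein derived from the element itself. Collapsed repeats and assembly gaps add to the loss. With a modest tally, even a few missed loci matter.

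Could false positives offset this? Chance matches should be negligible after your threshold and reciprocal search. Contaminating viral DNA would pass both, and shuffled queries would not expose it, but it should appear mainly as short, isolated contigs with intact reading frames and no host flanks. Split or redundantly assembled loci could also be counted twice. These errors would have to outnumber the missed elements to reverse the bias, which is unlikely in good assemblies, and your flanking sequences make them easy to check.

I would therefore expect the tally to be a conservative estimate, best reported as a minimum number of recognizable loci, with a shortfall that this search cannot measure. Confirm host flanks, and search again with the recovered elements to find more decayed copies. Keep loci distinct from independent integrations, since one insertion can later be duplicated, and dog and cat may share ancestral insertions.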